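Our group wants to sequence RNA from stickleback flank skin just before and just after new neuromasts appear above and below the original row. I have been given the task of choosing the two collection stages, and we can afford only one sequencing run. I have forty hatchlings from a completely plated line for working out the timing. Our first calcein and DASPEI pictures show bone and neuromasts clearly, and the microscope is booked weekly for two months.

I must first divide the fish so that none receives DASPEI twice. Repeat exposure reportedly makes neuromast labelling unreliable, whereas calcein can be repeated weekly for about two months. If I restained everyone and missed the earliest new neuromasts, I would place the transition too late, and our "before" tissue might already contain them. Clear first pictures cannot exclude that.

Eight fish will provide plate histories. From one week after hatching, I will house them individually and give them 0.2% calcein for 10 minutes weekly, followed by two washes and imaging under light anaesthesia. They get no DASPEI during the series.

The other thirty-two will provide neuromast maps, at four new fish a week. Each gets calcein and then, one or two days later, 0.025% DASPEI for 15 minutes. I will rinse, image and retire it, having confirmed that our FITC and Texas Red filters distinguish the labels. Sampling should run from hatchlings of 6–7 mm to fully plated fish, with the eight tracked animals guiding the pace.

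I will record length but sort by plate count, since plates start at different body sizes. For each segment, any calcified sliver counts as a plate, and neuromasts are absent, only on the midline or off it. The plate ridge or neighbouring neuromasts will define that line, because it runs above the horizontal myoseptum near the pectoral fin.

Next I will tabulate plates against neuromast pattern. I expect one neuromast, then bone around it, then new neuromasts above and below. Our collection stages will be the plate counts that bracket that last change in the region we dissect. This sequence is inferred across fish and does not show cause.

The staining warning is unquantified, and experience elsewhere is mixed. Before reusing any fish for neuromasts, I would compare restained animals with stage-matched, newly stained siblings across the full schedule.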